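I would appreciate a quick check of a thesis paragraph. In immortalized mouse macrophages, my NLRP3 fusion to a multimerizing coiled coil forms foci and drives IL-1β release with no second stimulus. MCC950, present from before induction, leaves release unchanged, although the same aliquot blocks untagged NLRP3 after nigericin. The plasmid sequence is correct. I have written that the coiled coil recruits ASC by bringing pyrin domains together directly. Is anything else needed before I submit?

Hold that sentence, because a fusion that fully depends on its NACHT domain could give the same result. Packing NLRP3 onto a scaffold appears to ease it out of the closed shape that MCC950 maintains. Your correct sequence and pretreatment do not exclude this.

Two experiments will separate the explanations. First, repeat your schedule with oridonin at 0.5–2.5 µM, CY-09 at 1.5–6 µM and G5 at 0.3–1.25 µM, plotting IL-1β as a percentage of the fusion's vehicle control. Treat cells expressing a trimerized pyrin domain identically, and interpret only concentrations that leave them unaffected. Second, mutate the fusion's Walker A motif to prevent ATP binding.

I would expect dose-dependent suppression and an inactive mutant. In that case, write that the fusion is MCC950-resistant but signals through NACHT. Offer conformational loosening only as a likely reason, since support is indirect and limited to a few engineered proteins. Your present wording becomes reasonable if the fusion ignores the whole panel and stays active without binding ATP.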